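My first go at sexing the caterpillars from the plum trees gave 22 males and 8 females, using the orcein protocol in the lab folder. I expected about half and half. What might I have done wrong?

You most likely scored some females as males. The method relies on seeing a dark sex chromatin body in females, so any pale, thick or damaged prep looks male. Chance alone gives a split this uneven only about once in 60 tries.

Recheck the 22 males at 400×, beside your clearest female. Look at 20 or more large, intact Malpighian tubule nuclei each, focusing up and down. Provisionally call a slide male only if the nuclei are crisp and consistently lack even a small body, and mark unclear ones unscorable. For pale nuclei, stain a few minutes longer with filtered orcein. For uniformly dark or crowded ones, shorten the staining or use less tissue. Large, freshly killed larvae are easiest to dissect.

The quickest independent check is to look for paired testes, under the back around the fifth abdominal segment, in your next ten larvae, then score their slides blind. If larvae without testes also lack the body on good slides, check what you've collected. Plum hosts several species. The body stays large in plum fruit moth, but is relatively small and can be missed in full-grown oriental fruit moth larvae, so try third instars. Not all moths show clear sex chromatin, so you may need to rear them and sex the pupae.

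If the two methods agree, you did nothing wrong. The sexes can develop at different rates, so collect across several dates and trees.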